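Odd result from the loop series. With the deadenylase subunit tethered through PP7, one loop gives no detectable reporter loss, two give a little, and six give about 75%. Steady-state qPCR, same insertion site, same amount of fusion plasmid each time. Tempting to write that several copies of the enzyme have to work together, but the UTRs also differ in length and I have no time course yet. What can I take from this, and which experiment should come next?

You can say that reporter loss increases with loop number in these constructs, but not yet that the enzymes cooperate. More loops could simply keep one enzyme present more of the time. Despite its tight binding in vitro, PCP can leave a hairpin within seconds in cells, so one loop may give only intermittent visits, though your fusion's dwell would need measuring. More loops could also push tail shortening past the point where decay begins. UTR length could change stability by itself, and qPCR easily misses modest losses.

I would do a length-matched series next.

1. Keep the six-loop UTR and disable hairpins by mutation to leave zero, one, two, four or six functional sites. Try the single site in two positions, since distance from the tail may matter.
2. Compare each reporter with the fusion, PCP alone and a catalytically dead fusion, in three independent experiments. Normalise each to its own PCP-only control. The dead subunit may still recruit endogenous deadenylases.
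3. If the pattern holds, shut off transcription, ideally with a Tet-off promoter, and sample at 0, 0.5, 1, 2, 4 and 8 hours. Measure decay and poly(A) length, using random priming for qPCR because oligo(dT) can undercount short-tailed RNA.

While cloning, titrate the fusion on your existing reporters. If more fusion makes one loop work, occupancy was limiting. Cooperation becomes plausible if deadenylation rates rise more than proportionally with occupied sites, which you cannot assume from loop number. PCP is also a dimer, so unless you use the tandem form, one loop may already bring two enzymes.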